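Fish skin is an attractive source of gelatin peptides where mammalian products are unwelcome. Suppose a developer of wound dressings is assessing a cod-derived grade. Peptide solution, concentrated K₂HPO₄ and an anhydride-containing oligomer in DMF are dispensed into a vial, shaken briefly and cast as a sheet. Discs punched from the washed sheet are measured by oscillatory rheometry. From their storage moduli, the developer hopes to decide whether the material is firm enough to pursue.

Rejecting the cod peptides for a low modulus could mean blaming them for a mixing fault. Strong phosphate can form a precipitate on meeting gelatin peptides, and any oligomer present starts fixing that uneven mixture into a weak network. Recast the sheet, first blending one volume of phosphate stock into four of peptide. Mix vigorously for at least 30 s and until fully transparent. Then add five volumes of oligomer solution, vortex for 5 s and pour. Redissolution is not assured for every gelatin, so confirm it on a small portion beforehand.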